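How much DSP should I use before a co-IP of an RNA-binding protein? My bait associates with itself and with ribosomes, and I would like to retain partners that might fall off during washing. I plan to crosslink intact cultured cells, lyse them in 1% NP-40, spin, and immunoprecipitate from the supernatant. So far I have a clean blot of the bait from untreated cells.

Most people would start at the usual 0.5–2 mM and halve it a few times if recovery was poor. For your bait, every one of those doses could be too high. DSP probably ties large RNA-protein assemblies into networks that leave with the pellet, and the dose that preserves solubility can be about 100-fold below standard.

Start near 10 µM, and test 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. Treat washed cells in PBS for 30 minutes at room temperature, then quench for 15 minutes with 20 mM Tris, pH 7.5. Lyse, spin, and blot equal cell equivalents of pellet and supernatant under reducing conditions for the bait and a known partner. Take the highest dose before either protein's pellet-to-soluble ratio rises clearly above its untreated value.

This range rests on narrow evidence from an FMRP fragment, so let your own blot decide. Solubility also does not prove crosslinking. Look for larger species on a non-reducing gel, and compare partner recovery with and without DSP.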